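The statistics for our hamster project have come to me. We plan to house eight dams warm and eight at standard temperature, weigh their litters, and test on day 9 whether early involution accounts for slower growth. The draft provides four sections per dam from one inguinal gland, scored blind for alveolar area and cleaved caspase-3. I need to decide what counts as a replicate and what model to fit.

The dam is the replicate, and sections get averaged. But before fitting anything, I should ask what that average represents. It describes one unit, whereas the outcome depends on a whole row of them. If units can give out individually, extra measurements within one will narrow my error bars without ever detecting failure in another.

These pups will feed along the length of the mother's belly. I might produce a beautifully precise null for the inguinal gland, and we would wrongly write that heat slows growth without causing involution.

I know that in mice the thoracic #3 glands can involute early while the routinely taken #4 glands retain normal markers. It is thinly documented and unexplained. For warm hamsters it is just a reason to look, but I have to ask before the tissue is thrown away.

I'll request photographs of all pairs, suckling records, and a defined thoracic gland as well as the inguinal one from every dam. Both should have pSTAT3 and pSTAT5 added to their scoring. I'll compare temperatures within each position, with eight dams per group, and won't average across positions. To claim a regional effect, I'll test whether each dam's thoracic-minus-inguinal difference depends on temperature. A null in the inguinal gland alone won't count as excluding involution.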